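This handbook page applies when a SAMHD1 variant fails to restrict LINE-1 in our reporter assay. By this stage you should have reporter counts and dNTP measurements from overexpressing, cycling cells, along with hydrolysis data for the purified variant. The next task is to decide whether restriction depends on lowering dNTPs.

1. Run D207N at equal expression as the null, because it disables the catalytic site.
2. Expect partial depletion from regulatory mutants such as D137A, because inactivity after purification need not carry over to cells.
3. Score each dNTP as (vector − mutant) / (vector − wild type). Values reliably above zero mean depletion persists, so lost restriction cannot be equated with lost hydrolysis.
4. Confirm the ranking in independent transfections before proposing a mechanism, since results elsewhere are mixed.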